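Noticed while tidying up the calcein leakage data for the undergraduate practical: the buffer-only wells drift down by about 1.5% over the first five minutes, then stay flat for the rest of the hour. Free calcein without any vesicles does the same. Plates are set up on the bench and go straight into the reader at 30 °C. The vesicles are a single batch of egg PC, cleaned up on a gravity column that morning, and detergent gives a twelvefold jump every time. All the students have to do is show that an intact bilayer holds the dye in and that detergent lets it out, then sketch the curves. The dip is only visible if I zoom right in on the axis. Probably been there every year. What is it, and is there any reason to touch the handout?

It's almost certainly the plate warming from room temperature to 30 °C, and there's no need to change the handout.

Calcein, like most fluorescent dyes, gets slightly dimmer as it warms, and five minutes is a reasonable time for the wells to settle. The buffer's pH also shifts a little with temperature, particularly with Tris, which may contribute. Your own observations cover the other things you might worry about:

- Free calcein does the same, so the dip doesn't come from the vesicles.
- Leakage would raise the signal, because escaping calcein is no longer self-quenched.
- Photobleaching would carry on as you kept reading, whereas your trace stays flat for the rest of the hour.

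A flat baseline followed by a reproducible twelvefold jump is just what you want from this practical. The dip is only about 0.14% of the detergent response, so it will disappear within the pencil line on the students' sketches.

If you'd like to confirm it for your own satisfaction, leave a covered plate in the reader for ten minutes before starting the run, and the dip should largely vanish. Should anyone later use the assay to measure very small leaks, they can prewarm the same way or take their baseline after five minutes.

The one place a student might notice it is on an autoscaled plot before the detergent goes in, where 1.5% can fill the screen. Have the demonstrators start the y-axis at zero, and tell anyone who asks that the dye gets a little dimmer as the plate warms up.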